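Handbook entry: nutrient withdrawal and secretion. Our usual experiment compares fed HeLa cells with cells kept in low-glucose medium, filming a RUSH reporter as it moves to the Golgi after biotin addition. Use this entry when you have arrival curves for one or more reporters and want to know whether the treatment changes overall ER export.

1. Add a second release mechanism, because treatment could slow the biotin uptake or unhooking that all RUSH cargoes share. Use a self-aggregating mutant FKBP cargo, freed with 50 µM synthetic ligand (SLF).

2. Include endogenous SNAP-tagged ERGIC-53, because it needs no release. Image every few seconds and compare the initial brightening slopes of new peripheral puncta. Recycling makes this a proxy.

3. Run every assay fed and at 2 and 24 hours. The early point checks sensitivity to slowing, and the late point may reveal recovery that RUSH misses.

4. Dilute triggers in matching medium to avoid refeeding.

5. Measure released cargo each minute within a Golgi marker's outline, since starvation fragments the organelle. Scale from baseline to peak and fit 1 − exp(−kt). The half-time is ln(2)/k.

6. Begin with about 20 cells per condition and three independent experiments. Keep treated-to-fed ratios and confidence intervals separate by assay, so disagreement stays visible.

7. Conclude general slowing only when all three assays show it. A delay confined to RUSH may belong to the cargo or the assay.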